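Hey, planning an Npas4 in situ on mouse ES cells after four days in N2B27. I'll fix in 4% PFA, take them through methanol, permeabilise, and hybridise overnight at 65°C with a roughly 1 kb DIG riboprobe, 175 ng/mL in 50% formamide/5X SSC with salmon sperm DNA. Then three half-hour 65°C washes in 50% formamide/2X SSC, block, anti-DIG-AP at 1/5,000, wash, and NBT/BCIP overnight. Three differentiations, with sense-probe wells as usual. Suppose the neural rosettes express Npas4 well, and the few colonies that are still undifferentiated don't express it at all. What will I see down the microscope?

Your undifferentiated colonies differ from the rosettes in more than Npas4. They are rich in alkaline phosphatase, and NBT/BCIP cannot distinguish their enzyme from the one on your antibody. If it survived, the negative colonies could be the darkest things in the well, and PFA and methanol alone would not reliably prevent that.

However, the activity in mouse ES cells is mainly the heat-labile, tissue-nonspecific form, and you are holding it overnight at 65°C in 50% formamide, followed by another ninety minutes of hot washes. That is far harsher than is needed to inactivate it. Enough would have to survive to rival a well-expressed transcript, which is very unlikely. The antibody's enzyme is added afterwards and escapes that treatment. Any residual activity would also appear equally in the sense wells, because it doesn't depend on the probe.

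The other difference is thickness, since compact colonies can trap probe or antibody and look darker during overnight development. The sense wells match this geometry and the antibody exposure, although they cannot reproduce cross-hybridisation specific to the antisense sequence. With a 1 kb probe at a modest concentration, stringent washes, blocking and antibody at 1/5,000, I would expect at most a faint haze from either source, well short of the real signal.

You should see blue-purple rosettes, with precipitate mainly in the cytoplasm around paler nuclei, and undifferentiated colonies that are unstained or only faintly tinted. The sense wells should be essentially blank in both structures. Go ahead as planned, and stop antisense and sense development together. Levamisole in the colour buffer is optional, and your result should not depend on it.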